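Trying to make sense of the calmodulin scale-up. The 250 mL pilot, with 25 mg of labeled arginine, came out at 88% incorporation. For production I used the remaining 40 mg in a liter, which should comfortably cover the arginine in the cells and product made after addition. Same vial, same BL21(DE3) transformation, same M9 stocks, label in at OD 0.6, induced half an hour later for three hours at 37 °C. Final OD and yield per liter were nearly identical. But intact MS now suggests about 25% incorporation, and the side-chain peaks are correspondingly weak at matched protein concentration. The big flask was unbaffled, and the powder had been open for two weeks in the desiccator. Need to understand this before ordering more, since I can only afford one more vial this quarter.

The likeliest cause is the drop from 100 to 40 mg/L. Incorporation tends to be sigmoidal in dose, staying low around 40 mg/L and leveling off around 80 to 120. A biomass budget falls short because cells keep making their own arginine and may divert label elsewhere. Matching growth and yield argue against aeration, and desiccated arginine is stable.

1. Check any saved time points by MS. Incorporation falling during induction would point to depletion.
2. Buy enough for 100 to 120 mg/L free arginine (1.2 times the mass for the hydrochloride), or shrink the culture to suit the vial.
3. This threshold doesn't hold everywhere, so check by MS first, comparing 25 mL cultures at 40, 100 and 150 mg/L, all added at OD 0.6.
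4. Scale the lowest dose that labels well in 250 mL portions using the pilot's flask type, with ample ammonium.

If incorporation stays low, harvest at two hours or borrow a DE3 arginine auxotroph.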